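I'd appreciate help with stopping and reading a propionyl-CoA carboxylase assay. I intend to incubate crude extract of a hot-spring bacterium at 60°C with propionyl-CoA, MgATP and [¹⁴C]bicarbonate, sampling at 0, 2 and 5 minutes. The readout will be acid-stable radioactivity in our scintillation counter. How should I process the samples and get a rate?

The standard workup suits you. Hot assays can mislead when only CoA esters are measured, since any hydrolyzed product goes unseen. Your acid-stable counts include both methylmalonyl-CoA and free methylmalonate, so hydrolysis costs no signal.

Acidify each aliquot in a hood approved for radioactive work, trapping the released ¹⁴CO₂. Dry, redissolve, add scintillant and count. Subtract a matching control without propionyl-CoA, then divide net disintegrations per minute by the bicarbonate's specific radioactivity to obtain carbon fixed. Report the linear slope against time, per milligram of protein.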